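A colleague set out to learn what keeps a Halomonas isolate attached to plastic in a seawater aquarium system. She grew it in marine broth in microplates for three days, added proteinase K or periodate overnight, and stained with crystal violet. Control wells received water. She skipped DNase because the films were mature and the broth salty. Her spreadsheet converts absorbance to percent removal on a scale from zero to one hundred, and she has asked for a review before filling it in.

The most important changes are to allow increases and to include DNase. Crystal violet reports the amount of attached material multiplied by how much dye that material binds. Protease and periodate can make an established film stain darker, possibly by loosening it without releasing it. Her scale would record that as no effect. Age and salt are also insufficient grounds for omitting DNase. DNA may be the scaffold in established lactic acid bacterial films, where the enzyme can lower staining despite salty spent medium. Support for this pattern is slim, and many films are dispersed by protease or periodate, so Halomonas needs its own test.

She should begin by extracting matrix from equal densities of biofilm and free-living cells with cation exchange resin. Comparable fluorescence at about 280 nm excitation and 370 nm emission would hint that the protein is ordinary surface material and that something else is structural.

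Next, she should follow accumulation over time and stain some wells at dosing. An overnight exposure of a growing film measures effects on development along with removal.

When she repeats the plates with all three reagents, each needs its full buffer as the control, plus cell-free blanks. Water cannot account for additives such as SDS, which can bind the dye. She should photograph the wells before dissolving the stain to catch any spreading.

The spreadsheet should compute R = (treated absorbance − its blank) / (buffer control absorbance − its blank), with two-sided tests. A ratio below one implicates the target in retaining or building biomass. A ratio near one is inconclusive until the reagent is shown to work in spent marine broth.

Finally, a ratio above one calls for attached cell counts or confocal biovolume, and does not exclude the target polymer. Extra stain without extra biomass suggests changed dye binding, whereas extra biomass suggests growth or better retention through the washes.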